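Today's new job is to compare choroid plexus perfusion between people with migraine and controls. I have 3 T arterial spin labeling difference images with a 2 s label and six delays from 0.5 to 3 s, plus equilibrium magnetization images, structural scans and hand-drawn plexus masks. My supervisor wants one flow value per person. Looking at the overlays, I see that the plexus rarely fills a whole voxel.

What fills the rest? It is mostly cerebrospinal fluid (CSF), which the usual gray and white matter correction treats as silent. But labeled water crosses into it and decays slowly. With nowhere else to put that signal, the regression would raise my plexus estimate by around 30%, and nearer 40% at long timings. Unequal ventricle sizes might even pass for a migraine effect. So I need three compartments.

First, I will move the gray matter (GM), white matter (WM) and CSF fractions into perfusion space, and confirm that the plexus is labeled GM. If I give it a separate column, CSF still stays.

Second, I will fit each voxel with the Buxton model plus an arterial term, 2·α·M0b·aBV·exp(−ATT/T1b), and subtract that term. It lasts from arrival time ATT until ATT plus 2 s. Here α is labeling efficiency, aBV is arterial blood volume, and M0b and T1b are blood's equilibrium magnetization and T1.

Third, at all six delays, I will solve ΔM = pGM·mGM + pWM·mWM + pCSF·mCSF by least squares over 5×5 in-plane kernels. Each voxel supplies one row of fractions p, and the unknowns m are the pure signals.

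Fourth, I will fit the kinetic model to mGM across delays, within a region covering the plexus and adjacent fluid.

It is tempting to offer mCSF as a bonus measure of exchange, but arterial signal survives subtraction and ends up there. An early peak and quick fall would betray it, since real CSF signal builds slowly. The coefficient is also unstable in kernels with little fluid. Exchange would need new scans with echo times around 1.3–1.8 s.

Finally, since better accuracy has only been shown in simple simulations, I will repeat everything without CSF. I will plot the relative difference by delay and in 10% GM bins, dropping voxels above 30% WM. The three-column values should be lower chiefly near ventricles and sulci.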